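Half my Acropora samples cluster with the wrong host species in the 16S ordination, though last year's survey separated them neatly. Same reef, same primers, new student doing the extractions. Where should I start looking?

Start with sample identity. Samples that land squarely within the other host's cluster suggest swapped labels, a rotated plate or a shifted sample sheet. Color the ordination by extraction date, plate position and sequencing run, then go through the field sheet, tubes and index assignments with the student, treating it as a check of the whole chain.

These are the causes I'd consider, in order:

- A labeling or metadata error gives two tight clusters with the wrong members, often in consecutive blocks. Check the spreadsheet join first, and relabel only with independent evidence.
- An extraction difference makes samples group by batch. Changes in bead beating or in the proportions of tissue, mucus and skeleton can shift coral profiles considerably. Watch one extraction, compare kit lots, and repeat affected batches with the species randomized.
- Contamination or low bacterial yield gives intermediate samples or ones resembling the blanks. Check read depth after removing chloroplast and mitochondrial sequences, and look for reagent taxa such as Ralstonia or carryover from neighboring wells. Re-extract poor samples.
- Field misidentification is easy in Acropora. Check colony tags, photographs and voucher fragments, especially if the collector changed.
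- A real shift is possible after heat stress or bleaching. Loss of the dominant Endozoicomonas could blur the host differences, though it would rarely produce a neat swap.

Before any bench work, run both years' raw reads through the same pipeline. If last year's separation disappears, look at the analysis.

The most informative experiment is to re-extract about six misplaced and six well-behaved samples from the original tissue, with a blank and a mock community. Sequence them beside the student's extracts and a few of last year's. If only the fresh extracts fall into place, the problem arose at extraction. If both do, it arose downstream. If neither does, look at collection or biology, and genotype the hosts against known colonies, using nuclear markers because Acropora mitochondrial genes separate species poorly.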